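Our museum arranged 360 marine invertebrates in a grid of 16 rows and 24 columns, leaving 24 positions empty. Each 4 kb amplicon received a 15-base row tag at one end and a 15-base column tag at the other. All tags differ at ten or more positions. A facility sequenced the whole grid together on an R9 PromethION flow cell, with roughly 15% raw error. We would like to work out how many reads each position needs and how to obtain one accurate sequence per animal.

Begin with a single tag passing through a pore. If errors occur independently with probability p, the chance of at most k errors in 15 bases is approximately

F(k) = Σ C(15, i) p^i (1 − p)^(15 − i), summed from i = 0 to k.

At p = 0.15, F(2) is 0.60 and F(4) is 0.94. Both ends must pass, so the retained fractions are about 0.36 and 0.88. Four edits looks attractive, and it seems to satisfy the correction rule 2k + 1 ≤ d for spacing d = 10.

However, the model also puts 6% of tags beyond four errors, outside that guarantee. Indels can make the true edit distance smaller than ten, and a permissive search can match neighbouring sequence. In a nearly full grid, one wrong tag usually gives another animal's address. Those reads carry consistent foreign differences that drafting and polishing may preserve. Mean consensus error can grow by an order of magnitude, to a couple of percent.

It follows that k should be fixed for purity and sequencing effort adjusted for depth.

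1. Require row and column tags within two edits each, and set primer tolerance independently.
2. Budget N = 100/(0.36q) raw reads or more per animal, where q is the fraction passing quality and length filters. For q = 0.5, that is about 560, before allowing for uneven pooling.
3. Count the filtered reads. Below 30, try three edits, then resequence if necessary.
4. Cluster each bin to find other pooled animals or co-amplified gut contents, then build and polish.
5. Repeatedly subsample a few deep bins and compare their consensuses with independent references. Add sequencing if error has not levelled off.

The model is approximate, and practical evidence for the cutoff is limited. Vary k and stay below the value where the empty positions' share of reads jumps.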